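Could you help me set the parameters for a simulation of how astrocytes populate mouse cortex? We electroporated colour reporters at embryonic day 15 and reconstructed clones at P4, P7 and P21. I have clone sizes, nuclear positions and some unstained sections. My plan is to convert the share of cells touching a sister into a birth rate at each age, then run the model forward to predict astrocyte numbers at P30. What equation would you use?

A model built that way would keep adding astrocytes through the third week and badly overshoot at P30. The share touching a sister stays near one fifth while division almost stops, because later sisters separate less and some apparently never part.

Take the birth term from independent evidence instead.

1. Estimate net growth for each interval as r = ln(N₂/N₁)/(t₂ − t₁), where N is mean clone size, averaged by animal, and t is age in days. This equals the birth rate only if cell loss is small.
2. Stain your spare sections for Ki67 to see how division declines. Add EdU at intermediate ages if you need the timing more precisely. Expect rapid growth before P7 and almost none by P21.
3. Simulate dN/dt = r(t)N with that declining rate.
4. If you also model positions, give separation its own age-dependent parameter. Fit it to distances between sisters labelled with EdU 24 or 48 hours before fixation at P4 and P7.

Use the touching pairs only to test the simulated arrangement. Your data end at P21, so verify the predicted plateau in P30 tissue.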